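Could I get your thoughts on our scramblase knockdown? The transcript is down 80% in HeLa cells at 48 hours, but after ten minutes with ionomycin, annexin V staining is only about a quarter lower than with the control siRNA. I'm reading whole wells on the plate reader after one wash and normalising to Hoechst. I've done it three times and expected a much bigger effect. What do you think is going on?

My best bet is that enough scramblase remains to bring the cells close to a plateau by ten minutes. An 80% drop in transcript can leave much more than 20% of the protein at 48 hours, and scramblases work so fast that a knockdown may slow phosphatidylserine exposure considerably while barely changing the endpoint.

The quickest test is a time course at lower ionomycin doses. Try 1, 3 and 10 µM, sampling at 0, 1, 2, 5 and 10 minutes, with calcium held constant. Ideally, image live with annexin V already present. A longer lag or shallower rise in the knockdown would support this explanation, and you should then use the rate as your readout. Also blot for the protein at 48, 72 and 96 hours, and move the assay later if it is still falling.

The next likeliest cause is background in the whole-well reading. Leftover free annexin adds signal, and damaged cells stain brightly regardless of scrambling, neither of which Hoechst corrects for. Subtract matched vehicle-treated wells for each siRNA, then add propidium iodide and look under a microscope. If many annexin-positive cells take it up, reduce the ionomycin and score only intact cells by imaging or flow cytometry. Keep about 2.5 mM calcium in the wash, since annexin comes off without it, and compare Hoechst before and after washing, because the strongest responders may be detaching.

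If the protein is well depleted and intact cells still scramble at nearly the control rate, another scramblase is probably contributing. The ionomycin response usually depends mainly on TMEM16F, so if your target is PLSCR1 or the caspase-activated XKR8, a small effect is what I'd expect, and TMEM16F siRNA would be your best positive control.

If you are already targeting TMEM16F and the result stays modest with a second siRNA, make a CRISPR knockout and rescue it by re-expression. That will settle whether residual protein accounts for the signal.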